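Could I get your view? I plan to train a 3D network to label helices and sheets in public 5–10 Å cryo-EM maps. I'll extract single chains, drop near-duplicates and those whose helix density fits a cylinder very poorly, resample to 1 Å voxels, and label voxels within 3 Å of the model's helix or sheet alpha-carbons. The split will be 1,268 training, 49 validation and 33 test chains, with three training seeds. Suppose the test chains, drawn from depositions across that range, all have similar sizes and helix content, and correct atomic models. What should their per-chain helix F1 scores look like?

With size, helix content and model accuracy matched, it's tempting to expect similar scores. But I wonder how alike the density will be. Packed helices lie roughly 10 Å apart, so at 5–6 Å they appear as distinct rods, while at 9–10 Å they start merging with their neighbours and short ones fade. Noise, sharpening and local flexibility also differ between depositions, even at the same nominal resolution.

Would your cylinder filter even that out? It removes only the worst cases, leaving everything from crisp to marginal, and resampling to 1 Å adds no information. Your labels stay equally sharp in every map, so blurred or broken rods will cost both precision and recall. Averaging seeds won't help much, because each network faces the same ambiguous density.

So expect a wide spread of helix F1 scores, very roughly from 0.5 or below for poor maps to around 0.8 for clean ones. Largely the same chains should do badly in all three seeds, generally those with worse local resolution and cylinder fit.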